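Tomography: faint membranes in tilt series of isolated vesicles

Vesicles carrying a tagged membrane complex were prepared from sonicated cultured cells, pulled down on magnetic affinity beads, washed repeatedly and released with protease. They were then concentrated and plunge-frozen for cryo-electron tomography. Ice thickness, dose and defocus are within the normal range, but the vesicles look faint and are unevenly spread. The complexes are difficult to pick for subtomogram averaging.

**Likely cause.** Bead eluates can still contain protease, free proteins and small fragments. These probably raise the background in tilt images just as in single-particle exposures, even when no contaminant is visible. Further rounds in a centrifugal concentrator are unreliable, because anything larger than the cutoff stays with the vesicles.

**Remedy.** Add a size-exclusion run before freezing.

1. Working cold, reduce fresh eluate to 0.5 ml and pellet aggregates at 10,000g for 2 minutes.
2. Apply the supernatant to a Superose 6 Increase 10/300 in the elution buffer.
3. Take the void fractions, generally at 8.5–9 ml. Elution here is the desired outcome, since smaller material is delayed in the pores.
4. Concentrate to about 30 µl with a 100 kDa filter and vitrify without delay.

**Verification.** Support for this fix is qualitative and comes from single-particle work. Confirm it by imaging column input and output at the same vesicle concentration, dose and approximate ice thickness. Peak height cannot establish purity, because vesicles scatter UV light. If yield is disappointing, test later fractions for tiny vesicles.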